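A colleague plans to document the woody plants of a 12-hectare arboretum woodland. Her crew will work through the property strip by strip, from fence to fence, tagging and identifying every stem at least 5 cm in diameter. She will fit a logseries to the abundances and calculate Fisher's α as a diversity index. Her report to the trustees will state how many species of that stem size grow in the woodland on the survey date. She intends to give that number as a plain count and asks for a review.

The plain count is the right thing to report.

A logseries fit deserves a closer look when it is used to project richness from a small sample to a much larger area. If plots cover 1% of a species-rich region, the projected total has a real standard error about three to five times the one from Fisher's variance, even when the model is exactly true. Such a projection needs the area-based variance, which uses the species count, the individual count and both areas.

Here, though, the crew will identify every qualifying stem from fence to fence, and the trustees are asking about that same woodland. The sampled area is the whole area of interest, so there is no unsurveyed ground whose species must be estimated. Fitting α as a descriptive index does not turn the tally into a projection, and the tally holds whether or not the logseries fits well.

She should carry out the census as planned and report the species count with its date and diameter limit, without an extrapolation interval.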